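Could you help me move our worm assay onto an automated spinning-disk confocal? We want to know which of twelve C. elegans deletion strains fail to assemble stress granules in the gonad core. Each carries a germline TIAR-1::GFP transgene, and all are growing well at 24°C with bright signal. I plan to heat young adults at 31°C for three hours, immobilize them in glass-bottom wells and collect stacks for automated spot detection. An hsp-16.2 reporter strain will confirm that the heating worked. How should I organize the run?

Start by changing the growth temperature to 20°C. Warm culture helps keep germline transgenes expressed, but worms raised at 24°C rarely make large core granules when heated. Your parental strain would already resemble the mutants you hope to find, however good the microscope. The hsp-16.2 reporter would give no warning, since it is still induced, and oocyte granules still appear too.

1. Confirm that your marker stays visible at 20°C. If it silences, use endogenously tagged TIAR-1 or stain for CGH-1.
2. Grow every strain with ample food at 20°C from hatching, and log the actual incubator temperature. Do not count on briefly cooling your current animals.
3. Pick mid-L4 larvae about two days after plating L1s, and give them another 18–20 hours at 20°C.
4. Submerge sealed, seeded plates in a 31°C water bath for three hours. Leave matching plates at 20°C, and include the parental strain in every run.
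5. Image straight away. Granules fade over roughly four hours, so stagger the heating and load only a few wells at a time. Otherwise, the last wells could look defective simply because they waited.
6. Have the software call each core as having large, small or no granules, with size thresholds taken from pilot stacks of heated and unheated worms grown at 20°C. Mask the perinuclear P granules, and analyze oocytes separately.
7. Inspect the parental controls before calling hits. Most or all heated animals should have large core granules, and almost no unheated ones should. If only the oocytes respond, check the incubator log and genotype before adding heat. Loss of tiar-1 produces that same pattern with CGH-1 staining.

The evidence for the rearing effect is limited to one heating regimen. You can check it on your instrument by adding a well of heated parental worms grown at 24°C to the pilot.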